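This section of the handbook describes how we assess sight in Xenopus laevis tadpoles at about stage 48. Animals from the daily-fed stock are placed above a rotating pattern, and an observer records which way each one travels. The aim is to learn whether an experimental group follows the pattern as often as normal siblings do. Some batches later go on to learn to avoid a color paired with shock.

The usual approach is to keep the animals well fed for every behavioral assay, but satiated tadpoles often stay still, and a still animal has no direction. Observed following is the fraction scorable multiplied by the fraction of those that follow. If only half can be scored, even excellent vision can look like blindness, and discarding the rest halves the sample. The first step therefore matters most.

1. End the last meal 24 hours before testing, and skip every later feed, including the one on the test morning. Treat all groups alike so that differences in fullness cannot pass for differences in sight.
2. Begin the fast with a transfer to clean medium, because tadpoles keep filtering any food left in suspension.
3. Place three to five animals in a 15 cm dish without food. Circle triangles beneath the rim at about 18 degrees per second, which roughly matches their swimming speed.
4. Score each after 15 minutes as clockwise, counterclockwise or other, meaning still, crossing the center or colliding. Reverse the pattern, rescore after 15 minutes and average the following fractions to cancel any turning bias.
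5. Feed immediately, since the fast has done its job.
6. Check the controls. Expect roughly four in five sighted animals to follow, and somewhat under half of blind ones by chance. If following is low, count motionless animals and look for leftover food before suspecting the eyes or display.
7. For avoidance training, feed directly beforehand and keep food in the arenas, because hungry tadpoles fail to learn. A day or two of normal meals between assays is reasonable, though untested.

These feeding rules rest on experience, and the ideal fast is unknown. Animals reared above 16°C may get hungry sooner. Confirm in a pilot that most swim and remain healthy.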